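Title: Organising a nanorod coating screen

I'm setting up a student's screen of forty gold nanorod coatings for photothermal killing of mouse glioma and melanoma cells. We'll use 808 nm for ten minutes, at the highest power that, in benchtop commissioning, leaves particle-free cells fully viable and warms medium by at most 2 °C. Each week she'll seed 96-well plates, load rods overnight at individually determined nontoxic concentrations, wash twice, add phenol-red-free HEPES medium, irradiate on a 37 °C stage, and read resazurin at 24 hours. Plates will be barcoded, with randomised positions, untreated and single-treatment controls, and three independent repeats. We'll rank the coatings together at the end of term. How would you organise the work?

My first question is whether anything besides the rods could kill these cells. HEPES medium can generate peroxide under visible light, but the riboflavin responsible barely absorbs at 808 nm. That leaves the laser itself. Does survival on the bench predict survival at 37 °C? The 2 °C limit describes bulk medium, and the cell layer in the beam may run hotter. From room temperature, cells could warm by nearly twenty degrees before damage begins at around 41 °C, whereas on the stage they have only about four. The highest power tolerated on the bench could therefore be severalfold too high. Laser-only wells would record the damage, but could not rescue a term of plates.

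I would begin by titrating particle-free cells of both lines on the 37 °C stage, with the final plate, volume and ten-minute exposure, starting near a tenth of the bench power. Choose a setting below the first decline in the more sensitive line, keeping at least 90% viability at 24 hours, and only then start the weekly screen.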